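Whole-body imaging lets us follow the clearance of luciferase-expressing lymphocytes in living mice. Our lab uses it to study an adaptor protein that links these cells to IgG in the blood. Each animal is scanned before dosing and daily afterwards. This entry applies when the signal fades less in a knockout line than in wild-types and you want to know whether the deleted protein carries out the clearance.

1. Bleed both lines and measure IgG, including subclasses. The adaptor depends on host antibody, which an immune knockout can change. Normal totals can conceal a mixture that works poorly.

2. Before dosing, give both lines the same amount of one polyclonal IgG lot. This is the essential step, since the camera cannot distinguish ineffective complexes from a missing effector. Pilot the amount, because regimens for other agents may not transfer.

3. Include adaptor and vehicle groups in each line, plus unsupplemented counterparts if numbers allow. These reveal whether IgG changes the gap or clears cells by itself.

4. Image until clearance levels off, because early scans can confuse slower removal with less removal.

5. Divide each background-corrected signal by that animal's baseline to allow for unequal cell loads. Calculate clearance as 1 − (treated ratio / mean vehicle ratio), within line and IgG condition.

6. Judge the supplemented gap with its confidence interval. A lasting gap makes direct involvement more credible. Rescue shows that the protein is unnecessary when suitable IgG is present, but neither excludes a small contribution nor proves that the line's own antibodies were abnormal.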